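When does finding little mean that there was little to begin with?

Insect cells secrete the enzyme ACE2 perfectly well, but during culture it loses the tag used to purify it, probably by trimming itself. The meagre harvest looks like a failure to make the protein.

Similarly, a shortened protein can decay during hours of cold incubation in cell extract while its full-length version survives, possibly through the proteasome, the cell's disposal machinery. It captures little of its partner, and the deleted region is wrongly judged essential for binding.

In both cases, a loss during the procedure is blamed on the starting material.

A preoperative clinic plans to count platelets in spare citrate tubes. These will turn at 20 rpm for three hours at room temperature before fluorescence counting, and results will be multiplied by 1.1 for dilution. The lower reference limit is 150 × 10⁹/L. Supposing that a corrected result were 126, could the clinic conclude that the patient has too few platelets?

Here too, active material is held for hours, giving the measurable form time to disappear.

| Case | Form needed | Fate | False conclusion |
|---|---|---|---|
| ACE2 | Tagged enzyme | Loses tag | Poor production |
| Binding test | Intact protein | Degrades | Weak binding |
| Blood | Single platelets | Clump | Platelet shortage |

The count will err downward. Unlike the proteins, platelets are lost by sticking together, and the size of that loss depends on tube and motion.

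Gentle rotation takes citrate's three-hour loss from about 16% to about 30%, and neither fluorescence nor dilution correction restores it. The fresh count would be roughly 126 / 0.70 = 180, which is probably normal. Individuals vary widely, so report 126, label the estimate approximate, and confirm on a promptly counted fresh sample. Use EDTA, which barely changes with rotation, unless this patient clumps in it. Magnesium sulfate is an alternative only if kept upright and still, because rotation costs it about a third too.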